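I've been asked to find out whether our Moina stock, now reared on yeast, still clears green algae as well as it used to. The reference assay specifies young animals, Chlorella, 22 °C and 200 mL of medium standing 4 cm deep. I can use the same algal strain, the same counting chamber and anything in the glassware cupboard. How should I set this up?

I'll be comparing a rate produced by freely moving animals with one obtained in a particular enclosure. An enclosure can change how its occupants move, so some of what looks like a property of the animal may belong to the apparatus.

Suppose I took narrow jars because they pack neatly. Moina swims more slowly and rests more in a tall column, probably because it spends longer working upward against gravity, and so probably meets less food. I'd get low clearance and blame the yeast. Broad dishes could instead hide a real decline. Grazer-free controls wouldn't warn me, since they contain no swimmers, and oxygen could be perfectly normal.

So matching the volume is not enough: at equal volume, a higher ratio of water depth to diameter lowers clearance. The reference's 200 mL at 4 cm implies an internal diameter of 8.0 cm and a ratio of 0.5. I'll find twelve straight-sided vessels of that width, six for animals and six for controls, and match animal size, animals per litre, starting food and intermittent mixing. If we want another shape for future checks, I'll first run it beside this one to measure the difference.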